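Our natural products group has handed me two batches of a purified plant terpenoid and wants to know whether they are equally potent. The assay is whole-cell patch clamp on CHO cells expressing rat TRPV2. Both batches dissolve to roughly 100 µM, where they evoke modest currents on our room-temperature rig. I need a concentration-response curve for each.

With so weak an agonist, sensitization could enlarge the currents yet leave them rising for minutes, distorting both curves. I therefore need warmth during dosing as well as priming. Using one cell per coverslip, I will heat once without agonist to about 60 °C at 5 °C/s, then hold at 42 °C throughout. I will subtract the warm baseline and fit only responses that have plateaued, reporting apparent EC50s for these conditions. This approach has little evidence beyond one cannabinoid, so I must confirm that my currents flatten over time and at the highest concentrations.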